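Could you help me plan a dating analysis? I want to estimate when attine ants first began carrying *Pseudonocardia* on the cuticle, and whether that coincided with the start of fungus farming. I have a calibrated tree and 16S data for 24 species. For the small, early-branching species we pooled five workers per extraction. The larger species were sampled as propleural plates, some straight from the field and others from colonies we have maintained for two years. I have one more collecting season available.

Settle the tip states first, because a few false positives on early branches could push your date back by tens of millions of years. Your pooled workers include guts, where early-diverging attines can carry *Pseudonocardia* that shares a 97% cluster with cuticular strains. Your maintained colonies may have acquired it indoors. *Acromyrmex* retains native strains, but you cannot assume that other genera do.

1. Audit every record for captivity time, tissue, detection method and colony replication. Species represented only by whole or captive ants become unknown.
2. Make separate characters for cuticular *Pseudonocardia*, gut *Pseudonocardia* and cuticular Actinobacteria. Blooms and glands cannot establish the genus.
3. Spend your season on the unknowns, starting with early branches. Preserve newly emerged workers and foragers on the spot from several colonies each, since abundance varies with age.
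4. Sequence plates and guts separately, without culturing. Sample blooms elsewhere on the body too, as in *Apterostigma dentigerum*, a sparse and inconsistent carrier.
5. Compare weak signals with blanks and known field carriers. Do not demand dominance, as Actinobacteria usually contribute under a quarter of field reads.
6. Assign presence to consistently positive field cuticles and absence to adequately sampled negative ones. Report captive positives that contradict them as probable laboratory acquisition.
7. For n independent colonies without a positive, give the 95% upper prevalence bound, 1 − 0.05^(1/n), which assumes reliable detection. Five negative colonies still allow about 45%.
8. Reconstruct the origin under progressively stricter evidence criteria, noting whether conflicts vanish. Repeat with rarefied and unrarefied counts, and with sporadic carriers coded each way. Base your conclusion on field cuticles.

Your absences will apply only to the populations and body sites sampled. Acquisition is documented from few colonies in one region, so its rate and sources are unknown. You can test it by keeping some newly sampled colonies and resequencing them later.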